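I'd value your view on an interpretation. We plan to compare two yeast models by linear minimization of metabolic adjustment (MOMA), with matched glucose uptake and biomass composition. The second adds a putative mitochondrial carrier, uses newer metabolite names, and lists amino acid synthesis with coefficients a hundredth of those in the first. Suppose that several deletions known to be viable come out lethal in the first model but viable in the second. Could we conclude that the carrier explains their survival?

Your comparison changes the scale of some terms in the objective along with the feature you want to test. Rescaling part of a sum changes what the optimizer tries hardest to preserve, so two calculations can differ even when they describe the same physical system.

In the second model, amino acid fluxes are numerically a hundred times larger, and departures from wild type cost a hundred times more. The solver may keep those pathways running and reroute others, where the first model lets them collapse. That could produce your supposed rescue without any help from the carrier, although scaling can also lower growth. You would risk crediting a protein with an effect of notation.

So that result alone wouldn't support the claim. Objectives that sum over fluxes, quadratic MOMA included, can make equivalent models disagree about lethality. Use changes in metabolite turnover, where the scaling factor drops out. Split reversible reactions in both models and their references, define turnover as each intracellular metabolite's total production, and minimize its summed absolute change for each deletion. Start with the carrier blocked and the same physical reference in both models, which should then agree. Next open the carrier, and minimize and maximize growth at the optimal distance. Attribute the predicted rescue to the carrier only if opening it moves that whole range from lethal to viable.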